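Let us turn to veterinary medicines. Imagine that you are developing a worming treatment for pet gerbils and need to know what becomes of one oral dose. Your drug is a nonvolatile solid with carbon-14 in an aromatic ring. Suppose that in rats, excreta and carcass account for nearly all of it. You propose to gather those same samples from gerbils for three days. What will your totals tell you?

They will leave out anything the gerbils exhale, and rats cannot tell you how much that is. Even a nonvolatile, ring-labelled compound can end up in breath. B6C3F1/N mice exhale a few percent of oral dithiobisbenzanilide label as CO₂, while rats exhale almost none. For your drug in gerbils, treat that route as unknown until measured.

So put each gerbil in a glass metabolism chamber. Pass its air through two isopropanol traps and then two 1 N NaOH traps, all on wet ice, for all three days. Count the fluids by scintillation and include them in your totals.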